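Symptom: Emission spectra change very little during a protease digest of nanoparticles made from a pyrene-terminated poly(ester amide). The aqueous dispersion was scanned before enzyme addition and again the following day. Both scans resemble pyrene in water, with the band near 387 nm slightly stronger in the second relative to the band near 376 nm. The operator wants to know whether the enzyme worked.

Likely cause: The enzyme may well have worked. Looking for a fall from a nonpolar value fails because these particles give a water-like R = I(387 nm)/I(376 nm), about 0.61, while still intact. Hydrolysis lifts R by only about a tenth, to 0.67–0.69. It may then sink to around 0.65, so a next-day scan can miss much of the change.

Remedy: Repeat the digest with purified particles stabilized by poly(vinyl alcohol), exciting at 339 nm and keeping one reading temperature. Record the intact value and check that adding enzyme causes no instant jump. Scan every few minutes initially, then regularly until the trace flattens. Subtract the intact value from each reading. An increase of 0.03–0.08, absent without enzyme, is evidence of degradation. Compare speeds by when the maximum occurs.

Verification: Experience is limited to a few polymers, so check your direction of response with 2 mM NaOH for 24 hours at 37 °C. The maximum is not completion. Follow particle loss by light scattering and confirm cleavage by mass spectrometry.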